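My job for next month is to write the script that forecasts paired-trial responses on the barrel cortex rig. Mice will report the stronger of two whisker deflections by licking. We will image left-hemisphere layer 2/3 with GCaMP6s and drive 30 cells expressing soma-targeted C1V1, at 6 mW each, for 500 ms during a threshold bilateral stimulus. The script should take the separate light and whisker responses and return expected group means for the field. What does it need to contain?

My first impulse is to sum the inputs and subtract one inhibition term. That would build in a bias, because in this preparation the loss depends on the kind of target. Directly stimulated cells preferring the contralateral whiskers, here the right side, average the full sum. Untuned and left-preferring targets end up about 0.1 ΔF/F below it. The script needs class labels more than anything else.

First, I'll separate targets that the light really activates from all other cells. I'll label them by a rank-sum test on right versus left deflections, at p < 0.05. About two-thirds should come out untuned, so a pooled term would mostly describe them.

Second, I need a schedule that supplies every term. Light alone, bilateral alone, both together and blanks will each take about 15% of trials, randomly interleaved. The remaining 40% will be unilateral and provide the labels. Reading 500–1,000 ms after onset, I'll call the first three means P, S and C, and calculate D = P + S − C within each class.

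Third, I'll ask for a few pilot sessions at 6 mW and at a lower setting, say 3 mW. I want to see D close to zero for the well-driven targets and positive elsewhere, and to learn whether D moves with P. I can't assume that one value carries across powers.

Fourth, untargeted whisker-responsive cells get their own branch. They lose around a fifth of their whisker response, and more when surrounded by activated targets. Right-preferring neighbours belong in that branch too.

I'll name the variable "shortfall", since sensory-recruited inhibition is only the likely cause, and I'll output class averages in ΔF/F. Provided the pilot agrees, version one will return P + S for well-driven right-preferring targets and P + S − D, with our own D, for the other two classes.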